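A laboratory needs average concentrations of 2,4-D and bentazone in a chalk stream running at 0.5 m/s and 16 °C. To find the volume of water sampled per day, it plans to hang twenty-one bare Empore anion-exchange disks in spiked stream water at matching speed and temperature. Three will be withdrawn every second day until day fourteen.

An exposure cannot usefully outlast the disk. Under such conditions, unprotected disks may lose integrity from about day seven, making later specimens hard even to handle. This figure is provisional and should be checked with spares. Restrict bare disks to screening over one to four days, and calibrate here behind a 0.2 µm polyethersulfone membrane. Protection does not ensure linearity, as half-times can still be just six days. Fit M(t) = M∞(1 − exp(−kt)), regress mass on time up to ln(2)/k, and divide the slope by mean water concentration to obtain litres per day.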